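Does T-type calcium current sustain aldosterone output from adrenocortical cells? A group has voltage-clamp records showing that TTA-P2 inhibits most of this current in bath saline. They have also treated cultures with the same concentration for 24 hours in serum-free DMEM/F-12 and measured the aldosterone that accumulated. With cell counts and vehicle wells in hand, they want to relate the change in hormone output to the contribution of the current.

Start with a simple model in which a fraction f of secretion depends proportionally on the current. If the drug blocks a fraction b during the assay, then

treated secretion / control secretion = 1 − f × b.

The hormone assay therefore reveals only the product f × b. Unchanged output can mean that the current is unimportant or that it was barely blocked, and replication cannot separate the two.

Next, consider what sets b. For simple one-site inhibition,

b = aC / (aC + K),

where C is the added concentration, a is the fraction remaining free and active, and K is the active concentration giving half block. Reusing the saline value of b assumes that a and K carry over to the culture well. Yet block can fall sharply within minutes in medium, even without serum. The evidence is sparse and the cause unsettled, so no general correction is available. We must measure b, which leads to this procedure.

1. Because the required C is unknown, span the saline dose to several tens of times more.
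2. Because activity may change with both solution and time, prepare each concentration in fresh saline, in DMEM/F-12 incubated for 15 minutes, and in DMEM/F-12 incubated with cells for 24 hours.
3. Apply each to voltage-clamped cells expressing the channel. Calculate b = 1 − (current with drug / current in equivalent drug-free solution), multiplying by 100 for a percentage. An immediate deficit suggests a rapid medium effect, while a growing one suggests degradation or depletion.
4. Measure aldosterone per cell over doses that reach a large b in the 24-hour sample, and check that output falls as b rises. The original dose suffices if it already meets that condition.
5. Because the model assumes selectivity, test raised doses, including the highest, on a line lacking the target but expressing related channels. Its secretion should hold steady. Confirm with a second blocker, and measure another product to detect general suppression.

A null implies a small f only when b is known to be large. Without that measurement, the group cannot draw a conclusion from unchanged aldosterone.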